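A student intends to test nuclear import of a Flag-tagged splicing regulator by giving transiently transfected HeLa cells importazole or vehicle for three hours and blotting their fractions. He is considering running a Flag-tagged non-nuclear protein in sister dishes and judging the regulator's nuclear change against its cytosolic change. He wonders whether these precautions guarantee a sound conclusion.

**What could go wrong without them?**

Importazole can weaken both bands, so he could overstate an import defect or dismiss a real one.

**Do they guarantee success?**

No. The control may not track the regulator, and abundance results vary among labs. He should check both in whole lysate. If the regulator's total rises or diverges, he should normalize to it and confirm by imaging.

**What if both totals fall similarly?**

He should infer impaired import only if the regulator's percentage loss is reproducibly greater in nucleus than cytosol, with no similar nuclear loss for the control.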